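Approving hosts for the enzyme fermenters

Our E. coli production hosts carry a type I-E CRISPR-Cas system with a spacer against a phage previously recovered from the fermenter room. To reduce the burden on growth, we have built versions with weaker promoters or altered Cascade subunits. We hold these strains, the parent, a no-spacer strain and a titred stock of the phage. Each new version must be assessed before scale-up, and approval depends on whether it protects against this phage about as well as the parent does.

Use a standard phage spot titration. This assay can mislead when the aim is to distinguish a little interference from none, because the repeated infections that form a plaque may mask partial defence. Such work needs transformation of pre-induced cells with target, escape-mutant and empty plasmids. Approval here depends on phage protection itself, so plaques measure the property we need.

1. Set the acceptable loss of protection relative to the parent before starting. This keeps the results from influencing the pass mark.
2. Grow three independent cultures of each candidate, the parent and the no-spacer strain. The controls define full protection and full susceptibility, and the replicates show the scatter.
3. Match production conditions as closely as possible, including temperature and any inducers, because protection depends on how much complex the cells make.
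4. Pour soft-agar lawns from cultures of similar density, since uneven lawns make plaques hard to compare. Work away from the fermenter room to avoid contaminating it.
5. Spot 10 microlitres of each tenfold phage dilution on every lawn. Use one dilution series throughout, so that all strains face the same challenge.
6. Incubate overnight and count spots with separate plaques. Clearing at high phage doses can occur without productive infection, so it should not be used to estimate titre.
7. Divide each count by the volume in millilitres and the dilution, expressed as a fraction, to obtain the titre. Divide this by the no-spacer titre to obtain the efficiency of plaquing. If no plaques appear, report the detection limit.
8. Advance candidates that consistently meet the pass mark, and confirm protection in a small liquid culture, which is closer to fermenter conditions.
9. Record failures as insufficiently protected. They may retain some interference, but that would not change the decision, so no plasmid assay is needed.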